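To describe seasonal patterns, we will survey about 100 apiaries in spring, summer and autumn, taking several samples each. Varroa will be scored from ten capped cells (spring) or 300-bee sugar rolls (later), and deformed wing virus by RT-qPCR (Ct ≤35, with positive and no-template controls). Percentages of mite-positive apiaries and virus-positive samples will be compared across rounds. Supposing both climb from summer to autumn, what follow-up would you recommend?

Let's follow a mite. In summer she spends most of her time under cell caps, hidden from a sugar roll. As brood rearing declines, she spends longer on adults, so we detect her more readily. That could inflate the autumn rise appreciably, but mites have also been reproducing for months, so real growth is very likely too. In spring we look for her in just ten cells, which easily miss light infestations, so that round is not directly comparable. Summer and autumn do share a method.

Now let's follow the viral RNA. It degrades in dead bees during warm transport, which could make summer look cleaner. Only weak positives are likely to cross Ct 35, though, so with prompt freezing this should be minor.

We should read the joint climb as the expected seasonal build-up, and follow marked colonies from summer through winter. At each visit we would record mites per 100 bees, brood area, brood infestation, treatments and viral copies per bee, then relate these to overwinter survival, accounting for apiary. This tells us whether mite load predicts virus load and losses, which two rising percentages cannot. Meanwhile, colonies above local mite thresholds should be treated, ideally before winter bees are reared.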